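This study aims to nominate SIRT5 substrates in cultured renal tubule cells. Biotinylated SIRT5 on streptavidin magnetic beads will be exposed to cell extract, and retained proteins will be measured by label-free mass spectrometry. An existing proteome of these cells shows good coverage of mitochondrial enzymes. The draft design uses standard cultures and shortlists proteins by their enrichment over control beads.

The design will include a treatment before harvest, because protein coverage does not show that the acylated forms are present. Substrates already processed by cellular sirtuins may bind weakly and miss the shortlist, and inhibition at lysis would come too late.

Each independent culture will be split between vehicle and 10 mM nicotinamide for 24 hours. Both extracts will be applied to bait and tag-only beads without added NAD⁺, and both inputs will be measured.

For proteins enriched over control beads, the primary quantity will be log2(bound/input) after nicotinamide minus log2(bound/input) after vehicle. Reproducibly positive values will nominate substrates. Proteins captured only after treatment will be listed separately. Unchanged binders may be partners that do not need acylation.

The rationale comes from narrow evidence with a different sirtuin. A pilot will therefore check viability, protein abundance and several acyl marks, including succinylation, and exposure will be adjusted accordingly. Because nicotinamide is not selective for SIRT5, candidates will count as substrates only after direct deacylation by the purified enzyme.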